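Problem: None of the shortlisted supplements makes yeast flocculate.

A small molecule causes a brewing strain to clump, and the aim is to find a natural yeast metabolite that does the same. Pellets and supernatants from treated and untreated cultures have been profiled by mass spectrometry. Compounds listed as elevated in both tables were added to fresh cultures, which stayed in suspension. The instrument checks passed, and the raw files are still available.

Pellet levels are the balance of synthesis and uptake against consumption and export. Faster export can drain a compound from the yeast into so much broth that the software never picks its peak. Requiring an increase in both tables then rejects it twice. Meanwhile, the survivors may be responses unrelated to clumping.

To fix the shortlist, work through these steps.

1. Restore the significant pellet decreases.
2. Before clumping begins, measure candidates under vehicle, the inducer, and a close analog that reaches its target without causing flocculation.
3. Give priority to compounds altered by the inducer alone, whatever the sign or size. Put responses shared with the analog last.
4. Extract each candidate's raw supernatant signal at its mass and retention time, without a threshold. Move risers up, and retain those you cannot detect.
5. Add the exact leading compounds at several concentrations, scoring flocculation and survival.

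This remedy has little validation, and a decrease may just mean slower synthesis. Before claiming export, exclude cell lysis and follow labeled precursors into the broth.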